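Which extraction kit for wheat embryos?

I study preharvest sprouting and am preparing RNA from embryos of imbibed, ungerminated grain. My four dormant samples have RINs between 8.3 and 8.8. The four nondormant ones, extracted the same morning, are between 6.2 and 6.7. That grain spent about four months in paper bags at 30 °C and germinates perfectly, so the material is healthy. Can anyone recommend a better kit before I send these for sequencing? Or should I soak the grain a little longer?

Best answer: Your low scores are tightly grouped, and every one belongs to grain that was stored warm. With good controls from the same morning, that points to the afterripening treatment. It can take around two units off RIN while leaving germination intact. Storage damage and the breakdown of stored RNA on the way to germination are both plausible, though neither is proven.

A new kit probably won't help, and you shouldn't rely on extra soaking. I would revisit extraction only if controls slipped, replicates became erratic or readings sank well below 6. The evidence for the size of the drop is narrow and comes from red rice, so measure it for each wheat lot.

Ask the facility to take these samples and prepare all eight with the same degradation-tolerant method. Avoid automatic RIN correction, since here it would also subtract dormancy effects. If possible, add both lots incubated too cold to germinate, to see whether low RIN always accompanies the same expression shift. Afterward, compare the number of genes detected, the most abundant transcripts and clustering. Treat raised respiration or fermentation genes cautiously, as they could reflect recovery from storage.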